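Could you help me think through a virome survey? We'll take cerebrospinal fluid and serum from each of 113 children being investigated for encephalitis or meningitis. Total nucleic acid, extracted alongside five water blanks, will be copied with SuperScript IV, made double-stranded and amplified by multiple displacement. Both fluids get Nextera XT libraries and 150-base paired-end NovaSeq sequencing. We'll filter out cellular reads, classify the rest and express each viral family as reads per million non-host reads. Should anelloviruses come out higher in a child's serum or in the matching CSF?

If this survey gave the wrong ordering despite clean blanks, I would look first at the denominator. Water cannot show how each fluid's other nucleic acids compete during amplification. Unequal depth and human content are largely handled by dividing by non-host reads, although shallow libraries will miss rare viruses. The subtler problem is that displacement amplification strongly favours small circular DNA, so a few anellovirus genomes in nearly empty CSF could claim a large share of its reads.

To reverse the cohort's result, that would have to happen in most positive children and overcome a large biological gap. Anelloviruses commonly circulate in children, often at roughly thousands to millions of copies per millilitre, whereas CSF usually contains few or none. The circular preference also operates in serum, and sparse CSF libraries tend to fill with reagent background and amplification artefacts. I would expect occasional reversals at most.

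Blood from a traumatic tap or a leaky, inflamed barrier could also carry virus into CSF. That generally delivers a small fraction of the serum concentration, narrowing the gap without reversing it. Red cell counts and albumin ratios would help explain such cases.

Expect anelloviruses to be higher in serum in most pairs where they are detected, with many CSF samples at or near zero. Report this as relative abundance, since the amplification distorts fold differences, and use qPCR on unamplified extracts if you want viral loads or need to check a surprising CSF result.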